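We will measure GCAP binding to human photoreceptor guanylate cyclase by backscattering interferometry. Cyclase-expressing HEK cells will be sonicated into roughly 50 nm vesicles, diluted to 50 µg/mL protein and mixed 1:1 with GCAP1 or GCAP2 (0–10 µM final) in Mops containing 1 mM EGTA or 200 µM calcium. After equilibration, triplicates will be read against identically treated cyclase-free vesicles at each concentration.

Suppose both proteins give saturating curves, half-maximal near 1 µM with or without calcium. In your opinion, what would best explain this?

Let's imagine these curves misled us and work backwards. At 10 µM, GCAP is roughly 0.2 mg/mL, enough to shift the bulk refractive index appreciably, and it may also stick to membranes. But our reference contains the same GCAP and similar vesicles at every point, so both effects largely subtract. A leftover bulk mismatch would rise linearly. To fake a plateau, we would need an abundant, saturable site peculiar to the cyclase-expressing membranes, and the cyclase is much the likeliest candidate.

What could the reference miss? We might be titrating sites to exhaustion, making both midpoints reflect receptor concentration. Yet at 25 µg/mL final protein, even 5% cyclase is only about 10 nM, far below 1 µM. Or our two calcium conditions might not really differ. However, 200 µM comfortably exceeds the roughly 30 µM of sites on GCAP, and 1 mM EGTA readily strips them.

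So our best explanation is that both GCAPs bind the cyclase with apparent dissociation constants near 1 µM, largely independently of calcium. That fits GCAPs staying associated while calcium switches the complex between activating and inhibitory conformations. The curves alone would not tell us whether the two proteins share a site.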